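When two molecules need one site, supplying more of either can shut the other out. I have been reading about an RNA polymerase that weakly extends a poorly seated primer, the starter for a new chain. Adding one further kind of nucleotide abolishes the product, probably because that nucleotide takes the primer's place in the enzyme. So even a necessary ingredient can be a rival.

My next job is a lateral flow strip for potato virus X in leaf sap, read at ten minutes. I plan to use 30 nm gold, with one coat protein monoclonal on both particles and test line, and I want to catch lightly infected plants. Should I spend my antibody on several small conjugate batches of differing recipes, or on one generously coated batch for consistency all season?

Here too, two ingredients want one kind of site, and whatever the first takes is denied to the second. The conjugate, like the nucleotide, could exclude its partner, coating the virus in transit until the line has nothing to grip. I might then pass infected plants as healthy. Neither washing the conjugate nor the repeating coat rules that out.

Small batches win. With a shared monoclonal, more antibody per particle or more conjugate per strip can weaken the line, though labs disagree and for this virus it is only a suspicion. I will coat at 0.5, 1, 1.5 and 2 times the minimum loading that stabilizes gold against salt, and run each at optical densities from 0.5 to 8 at fixed volume. Using duplicate weakly positive and healthy saps, I will keep the strongest stable combination with clean blanks.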